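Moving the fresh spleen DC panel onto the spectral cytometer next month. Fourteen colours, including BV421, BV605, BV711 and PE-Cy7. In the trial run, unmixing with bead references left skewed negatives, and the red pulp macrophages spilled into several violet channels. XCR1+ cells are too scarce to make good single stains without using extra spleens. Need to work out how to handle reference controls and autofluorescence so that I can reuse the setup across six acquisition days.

I'll build one reference library, mainly on cells, and run fresh unstained spleen each day for autofluorescence. The skewed negatives most likely reflect dyes having slightly different spectra on beads, with unextracted macrophage autofluorescence adding to the violet problem.

- For abundant markers, I'll use leftover splenocytes, processed like the samples. Positives must be at least as bright as in the panel, with negatives of matching autofluorescence.
- For XCR1, I'll keep beads if they unmix cleanly. Otherwise, CD4 or B220 in the identical fluorochrome saves spleens, provided it isn't a tandem. BV605, BV711 and PE-Cy7 need the actual antibody lot, so a tandem XCR1 would mean trying other beads or spare DC-enriched cells.
- For autofluorescence, I'll gate the violet-bright macrophages in unstained digest and extract them as a separate signature, keeping extra signatures only if they improve the negatives.
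- For all six days, I'll reserve the same antibody lots, use Brilliant Stain Buffer, keep fixation constant and run daily QC. A frozen aliquot from one spleen will track drift.

First I'll re-unmix the trial with macrophage autofluorescence extracted, if I recorded unstained cells. Any remaining skew that grows with one marker's brightness identifies a reference to replace. If macrophages still intrude, I'll gate them out by autofluorescence and F4/80. New tandem lots or instrument servicing will mean new references.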